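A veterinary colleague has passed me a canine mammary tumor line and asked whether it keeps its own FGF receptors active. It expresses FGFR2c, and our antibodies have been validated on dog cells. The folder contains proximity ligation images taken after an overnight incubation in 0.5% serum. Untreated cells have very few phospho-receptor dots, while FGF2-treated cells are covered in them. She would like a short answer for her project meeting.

These images tell me that the receptor can respond. They do not tell me whether the cells still had any ligand of their own that morning. If FGF2 production depends on serum, the overnight step could have erased the activity she is asking about.

I cannot assume that happens in dog cells. The evidence comes from one human endometrial line, and results across labs are inconsistent, with some sarcoma FGF loops lasting through starvation. I will have to test it here.

My primary wells will stay in 10% serum, while matched wells spend 16 hours in 0.5%. Both groups get a closing 30 minutes with vehicle, FGF2 at 10 ng/mL, infigratinib at 300 nM, or the combination, all with heparan sulfate at 5 µg/mL. I will compare dots per nucleus with FGF2 staining in unstimulated cells at each serum level.

If ligand and inhibitor-sensitive signal both disappear on starvation, I will suspect a hidden loop. Neutralization and knockdown must follow, since serum itself could activate the receptor. For her meeting, the question remains open.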